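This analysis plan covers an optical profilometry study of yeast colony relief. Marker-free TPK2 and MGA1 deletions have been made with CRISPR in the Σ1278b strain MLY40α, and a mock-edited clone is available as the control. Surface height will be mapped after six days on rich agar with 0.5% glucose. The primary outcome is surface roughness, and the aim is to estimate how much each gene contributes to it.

Before imaging, we will sequence RIM15 and remake both deletions and the control in verified RIM15⁺ MLY41a. MLY40α carries a RIM15 stop, 1216G>T, that barely alters colonies alone but strongly enhances both deletions, so even its mock-edited control would give inflated effects. Each primary estimate will be control roughness minus knockout roughness in the intact background. Existing clones will be analyzed separately as double mutants. All contrasts will stay within one mating type, because MATα independently reduces complexity slightly. Since the interaction evidence is qualitative, we will check it by restoring RIM15.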